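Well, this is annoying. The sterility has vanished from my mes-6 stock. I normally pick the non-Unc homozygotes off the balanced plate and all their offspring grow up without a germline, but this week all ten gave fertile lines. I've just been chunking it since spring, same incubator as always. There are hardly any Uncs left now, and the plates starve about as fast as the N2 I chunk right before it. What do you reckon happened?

You've most likely carried N2 over while chunking. Wild types outgrow the balanced worms, explaining the scarce Uncs, fast starvation and fertile non-Uncs. Balancer breakdown is possible, but less likely.

Single about ten remaining Uncs as L4s now. Keep lines that throw plenty of Uncs and whose non-Uncs give only sterile offspring, testing several per line. If none passes, thaw your frozen stock or reorder from the CGC. Sequencing mes-6 in the fertile lines would help settle the cause, since finding only the wild-type allele favours contamination.

Once it's recovered, freeze some and maintain it by picking Uncs, with N2 handled last and tools flamed between strains.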